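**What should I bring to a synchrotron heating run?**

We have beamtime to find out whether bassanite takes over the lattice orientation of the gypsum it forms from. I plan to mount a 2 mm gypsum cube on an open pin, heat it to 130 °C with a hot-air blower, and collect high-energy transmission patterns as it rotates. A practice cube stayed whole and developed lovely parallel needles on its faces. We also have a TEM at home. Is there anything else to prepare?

**Best answer**

Prepare micrometre-sized grains, ground before any heating, and examine them by electron diffraction alongside your cubes. Hard X-rays mostly sample a cube's interior, which the blower cannot ventilate. Water apparently accumulates there, dissolves gypsum and redeposits it as random bassanite. Expect rings however orderly the faces look. Fine grains shed their water and can retain orientation.

1. Crush some starting crystal through a 35 µm sieve. Weigh it and heat it uncovered at 130 °C for one hour. Sealed capillaries or humid air may change the outcome.
2. Divide the percentage weight loss by 15.7 to obtain the converted fraction. A loss near 20.9% means soluble anhydrite, which quickly returns to bassanite in air. Keep products in dry nitrogen.
3. Transfer the powder to carbon-coated TEM grids with absolute ethanol. Capture patterns immediately, covering several grains and several places on each, since one pattern samples only a few hundred nanometres. A porous grain that started as one crystal and still gives single-crystal spots supports inheritance.
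4. Minimize the dose, taking 3,000 electrons/Å² as a rough guide to what bassanite tolerates. If weak h0l spots with odd l vanish, you have made insoluble anhydrite. Index any emerging rings, which could be CaO.
5. At the beamline, turn the cubes through 360° in 5° steps and compute pole figures from the area-detector frames.
6. Give a spare cube 30 minutes at 100 °C and look through it while it remains transparent. Cavities and disordered fibres point to growth from trapped water.
7. Report your cell setting. The chains along gypsum [101] in I2/a or I2/c, or [100] in C2/c, should become the product's c-axis. Proving this requires the parent's orientation as well.

The size effect rests on limited evidence from different techniques, and the crossover is unknown. Bring a range of thicknesses to measure in the same beam.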